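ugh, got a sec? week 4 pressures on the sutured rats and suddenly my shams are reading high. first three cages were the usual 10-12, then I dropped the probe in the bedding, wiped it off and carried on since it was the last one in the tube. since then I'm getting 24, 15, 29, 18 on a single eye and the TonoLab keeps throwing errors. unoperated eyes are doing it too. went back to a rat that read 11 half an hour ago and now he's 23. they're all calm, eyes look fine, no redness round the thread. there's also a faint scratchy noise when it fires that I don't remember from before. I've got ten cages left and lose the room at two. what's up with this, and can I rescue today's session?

That's almost certainly a bent or dirty probe, possibly with grit in the probe base. The scratching suggests it's dragging, and your rat going from 11 to 23 points to the instrument. You can rescue today if you find a fresh probe.

1. Stop using that one, since it could scratch a cornea and won't straighten reliably. Keep the first three cages' original readings and mark everything since the drop invalid.
2. Ask neighbouring labs or the facility vet for a TonoLab probe now. TonoVet and human probes aren't interchangeable with it.
3. Switch off and check the probe base for bedding. Fit the spare if there is one, or clean it as the manual directs and let it dry fully.
4. With the new probe, recheck two or three early rats. If they read a steady 10 to 12 without noise or errors, redo the affected animals and carry on. If it still scrapes, the base needs replacing or servicing.
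5. If you can't get going in time, rebook for the next day or two at your usual hour, since pressure varies through the day. That delay won't matter at week 4, so just record it.

Before leaving, check the corneas the dropped probe touched, with fluorescein if handy, and tell the vet about any staining or squinting.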